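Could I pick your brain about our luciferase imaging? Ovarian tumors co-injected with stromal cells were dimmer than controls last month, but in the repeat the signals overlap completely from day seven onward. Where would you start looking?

I'd start by checking whether last month's dimmer tumors were actually smaller. Pull any endpoint weights, nodule counts or ascites volumes from both runs and plot each mouse's total flux on a log scale. If burden differed only in the first run, look at the cells. If it never differed, suspect the imaging. With small groups, my best bet is that the first difference was partly noise, since one or two poor injections can shift a mean a long way.

Next, look at the earliest images. If the co-injected mice were already dim on day zero or one and then grew in parallel, they probably received or retained fewer tumor cells. Mixed suspensions clump and settle, so prepare both groups from one tumor stock, remix before each syringe and alternate groups. If the repeat showed a gap before day seven that then closed, you may have a real but brief effect, as injected stromal cells often disappear within a week or two.

On the imaging side, luciferin timing is the usual culprit, especially if one group was always imaged first. Give 150 mg/kg, image a few mice from each group every few minutes for half an hour, and use the plateau thereafter. Check the repeat for saturated pixels, which can flatten real differences. For intraperitoneal tumors, subcutaneous luciferin avoids missed abdominal injections, and bear in mind that ascites can dim the signal despite a growing burden.

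If the first effect holds up by weight, compare the stromal preparations for donor, passage, serum lot and recovery after thawing, and test both lines for mycoplasma. Go back to the original stromal stock if you have it.

For the deciding run, I'd use about ten mice per group, mix the groups within each imaging session, and image on days one, three and seven, then weekly. Finish with blinded tumor weights. If those overlap too, I'd accept that these cells have no substantial effect at that ratio.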